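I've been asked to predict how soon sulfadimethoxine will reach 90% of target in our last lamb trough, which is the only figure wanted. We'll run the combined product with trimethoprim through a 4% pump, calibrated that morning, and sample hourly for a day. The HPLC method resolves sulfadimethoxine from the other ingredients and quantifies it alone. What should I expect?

A mis-set pump would be the standard worry, but it will just have been calibrated. What catches my eye is that we're following only one component of a piped mixture. A less soluble partner can vanish unnoticed: trimethoprim may arrive at about 5% of target, probably having precipitated, while sulfadimethoxine comes through well.

That may happen here too. It misleads only when someone converts the measured drug into a figure for the unmeasured one, though, and my question concerns the very compound we're assaying, at the place we're sampling.

I'll keep the single assay. I expect a gradual rise as drinking draws out the plain water, possibly taking around twelve hours, and I'll report when sulfadimethoxine first reaches 90%.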